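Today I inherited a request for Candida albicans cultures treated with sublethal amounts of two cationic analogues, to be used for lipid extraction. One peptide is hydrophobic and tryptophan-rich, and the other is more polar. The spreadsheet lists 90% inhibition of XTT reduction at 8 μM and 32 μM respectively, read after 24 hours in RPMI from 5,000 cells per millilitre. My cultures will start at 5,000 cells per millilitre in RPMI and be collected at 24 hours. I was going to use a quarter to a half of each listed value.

Is there any reason to distrust those numbers for this job? There would be if they came from brief killing assays in low-salt buffer. Related peptides can respond very differently to the move into medium. A salt-tolerant one may inhibit a dilute culture at its buffer killing concentration, while a salt-sensitive one needs tens of times its own, so a shared conversion can badly misjudge a dose.

These values, though, were measured in RPMI at my starting density and over my incubation time. Whatever salt does to each peptide is already included. I have nothing to convert, and saline killing assays or circular dichroism would not change my choice.

I will go ahead with 2 to 4 μM for the tryptophan-rich peptide and 8 to 16 μM for the polar one, using the existing curves to pick doses that leave enough biomass. As usual, I will keep a dilution plate beside the flasks and check before extraction that the cells grew well, though less than controls, and mostly kept their membranes intact.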